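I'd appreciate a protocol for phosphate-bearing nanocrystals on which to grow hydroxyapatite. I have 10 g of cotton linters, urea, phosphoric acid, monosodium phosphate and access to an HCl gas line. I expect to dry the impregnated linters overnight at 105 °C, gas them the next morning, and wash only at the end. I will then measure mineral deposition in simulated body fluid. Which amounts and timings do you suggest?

The essential change is to extend your overnight heating to 72 hours. After too brief a cure, this unwashed mixture turns irreversibly black within moments of meeting HCl gas, with no heating at all. After three days at 105 °C, it does not.

Why does it blacken? The likely culprit is remaining urea or something formed as it decomposes, though extra moisture might instead absorb HCl quickly enough to heat and char the cellulose. Your decision does not depend on which is right, because the long cure works either way.

Mix your 10 g of linters in water with 3.0 g of phosphoric acid (pure basis), 3.7 g of anhydrous monosodium phosphate and 17.4 g of urea. Cure at 105 °C with the fumes vented. The linters will seem dry early, which cannot tell you that the urea has gone, and their surface will brown slightly, which is fine.

Next, blend them and let the mixture regain ambient moisture, for which about 6.5 wt% works. Apply 1.1 bar HCl for four hours at room temperature, then wash and disperse for mineralization. Move your gas-line booking to follow the third full day.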